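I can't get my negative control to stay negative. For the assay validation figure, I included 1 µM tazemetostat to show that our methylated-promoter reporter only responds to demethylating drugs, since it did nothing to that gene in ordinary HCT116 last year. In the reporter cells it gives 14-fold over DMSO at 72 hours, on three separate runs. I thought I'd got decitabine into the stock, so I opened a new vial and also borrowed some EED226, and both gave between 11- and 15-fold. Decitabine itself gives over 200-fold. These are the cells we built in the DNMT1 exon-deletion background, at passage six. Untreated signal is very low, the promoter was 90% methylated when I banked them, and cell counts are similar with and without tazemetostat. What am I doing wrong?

Probably nothing. Fresh tazemetostat and EED226 inhibit PRC2 through different subunits, so their agreement points to real derepression. The likely reason is your background: the HCT116 DNMT1 exon-deletion line makes a little truncated DNMT1, which maintains most methylation, yet PRC2 or class I HDAC inhibitors alone can induce its methylated genes. The truncated protein may recruit histone-modifying repressors poorly, though that is unproven. Last year's cells had intact DNMT1.

To check, treat parental and reporter cells side by side with DMSO, tazemetostat and decitabine for 72 hours, then measure the endogenous transcript by qPCR. Include the hypomorph without the reporter if you have it. A response in both hypomorphic lines implicates the background, especially if restoring full-length DNMT1 blunts it. A response confined to the reporter line points to the construct or clone, so try a second clone.

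Measure promoter methylation in the same samples. Expect it to fall with decitabine but hold with tazemetostat, which should instead lower promoter H3K27me3 by ChIP. Drift is less likely at passage six with such a low baseline, but if untreated cells have fallen well below 90%, thaw an earlier vial.

For the figure, use DMSO and an inactive compound as negatives, and show tazemetostat as a smaller, PRC2-dependent response. You can't claim that the reporter responds only to demethylating drugs, so confirm hits by bisulfite analysis, since a weak demethylator could also give 14-fold. If you need tighter selectivity, rebuild in wild-type HCT116 and accept lower sensitivity, or counterscreen in a UHRF1 hypomorph after checking that tazemetostat does little there.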